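A few cells glow in the brain's choroid plexus when the mouse line Ucp1-CreERT2 is used to switch on a fluorescent reporter. The line is supposed to act only in brown fat, and routine tests of likely organs miss this small structure.

Similarly, a red reporter for zebrafish macrophages labels some neutrophils at tail wounds, inflating the macrophage count until a green neutrophil reporter exposes them. Each label reaches beyond its advertised cells, and only an additional identifier shows it.

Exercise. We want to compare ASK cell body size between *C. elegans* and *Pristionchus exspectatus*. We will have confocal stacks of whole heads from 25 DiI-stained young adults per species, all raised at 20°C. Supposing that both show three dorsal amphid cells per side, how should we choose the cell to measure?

Solution. Dye uptake is another label whose membership may differ where it hasn't been verified. Taking the first cell in both species could compare two neuron types and pass off the difference as evolution. In *P. pacificus*, the apparent ASK, ADL, ASI row is most likely ADF, ASK, ADL, so suspect, without assuming, a similar shift in its relative.

A borrowed reporter would be a poor second identifier, because promoters can also change cells between species. Use anatomy instead. Find ADL by its axon, which enters the nerve ring laterally without using the amphid commissure. If it lies last, and the first cell ends in two cilia on a bulbous base, measure the middle cell as putative ASK. Otherwise, map all three from their processes before measuring.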